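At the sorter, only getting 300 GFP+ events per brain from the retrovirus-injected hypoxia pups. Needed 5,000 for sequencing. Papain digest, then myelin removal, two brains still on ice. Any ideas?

Hold the last two brains while you check where the cells are going. My first suspect is loss during preparation, especially myelin removal, though retroviral labeling may simply be sparse. Keep them in cold Hibernate-A or HBSS, and save every leftover fraction.

1. Check the sorter first, since it takes minutes. Widen the scatter gates, lower the threshold, and plot GFP against PE to separate dim cells from autofluorescence, ideally with uninjected tissue. Backgate the positives to see whether you are excluding them.

2. If you still have the myelin fraction or any sample from before cleanup, wash and run it. Plenty of GFP cells there identifies the loss. For pups under about ten days, skip myelin removal, since there is little to remove. For older pups, a small dissection often lets you skip it too.

3. Dissect only the SVZ and adjacent target tissue from one brain, looking at the slices under fluorescence if possible. Abundant green cells point to the prep, whereas a handful suggests poor labeling, which no digest will rescue.

4. If viability is below about 70%, go gentler. Use papain at about 20 U/ml with DNase for 15 to 20 minutes at 37°C, triturate slowly, filter at 70 µm and spin at 300 g for five minutes in BSA-coated tubes. Sort with a 100 µm nozzle.

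Process the last brain the same way only if the yield clearly improves. Otherwise, fix it and count GFP cells in sections to learn whether you need higher titer, better injections or more pups per sample. If the pups also had carotid ligation and were injected about two days later, the injured side can label sparsely despite good injections, probably because the insult kills dividing progenitors that the virus would infect. Compare with an injected opposite side or sham, and pool more injured pups if it runs low.

Reaching 5,000 today is unlikely, as it needs roughly eight times your yield from both brains. A few hundred cells will still support plate-based Smart-seq or low-input bulk RNA-seq, so call the core before sorting more. For either, sort straight into their lysis buffer, freeze on dry ice, and keep animals separate to preserve your replicates.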